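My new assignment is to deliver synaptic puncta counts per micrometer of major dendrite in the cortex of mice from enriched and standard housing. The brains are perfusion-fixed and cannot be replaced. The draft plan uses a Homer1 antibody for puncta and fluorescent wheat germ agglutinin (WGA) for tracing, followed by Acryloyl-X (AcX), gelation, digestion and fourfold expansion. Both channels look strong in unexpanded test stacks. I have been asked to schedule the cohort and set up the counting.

Every number I deliver depends on a traced dendrite, both to assign puncta and to supply the length. So I first need to know whether the tracing channel will survive.

Its mean brightness will be the starting value times R/E³, with R the fraction retained and E the linear expansion. For the antibodies, an R of about one half is reasonable. For WGA it is not a safe assumption, because AcX attaches to amines and this lectin is short of lysines. I could finish with clear puncta and no visible dendrites, and those strong test stacks would have given no warning.

I am changing the label before committing any cohort tissue. These amounts are my starting guesses.

1. I will permeabilize gently, stain with biotinylated WGA at 10 µg/mL for at least a night, complete the immunostaining and wash thoroughly.
2. I will add acrylamide-modified streptavidin at 20 µg/mL overnight and wash. It becomes part of the gel, so the outlines no longer depend on keeping the lectin. My buffers must contain no free biotin.
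3. I will use AcX for the tissue and antibodies, then gel and digest.
4. Once the protease is washed out, I will add a spectrally separate biotin-coupled fluorophore at 1 µM overnight, wash and expand.

This has not gone equally well in every lab, and the evidence for loss is qualitative. Spare sections therefore go first, including one lacking WGA to reveal background and one with the direct conjugate. On that one I will estimate R as the after-to-before ratio of summed, background-subtracted signal in the same anatomical volume at identical settings.

The expanded pilot will set my exposures and usable depth, which may be only tens of micrometers from each face. I will thin the sections or incubate longer if the middle is faint, and try less digestion if everything is.

Only then will I schedule the cohort. Blind to housing, I will trace major dendrites at well-labeled depths and calculate density as puncta divided by (expanded length/E).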